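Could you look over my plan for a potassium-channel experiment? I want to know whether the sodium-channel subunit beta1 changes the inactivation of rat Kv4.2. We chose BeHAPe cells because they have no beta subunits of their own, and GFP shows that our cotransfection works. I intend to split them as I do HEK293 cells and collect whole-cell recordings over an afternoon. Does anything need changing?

Change the split. Whichever channel you express, fresh medium and pipetting shear make BeHAPe cells bleb and resist sealing. Start conditioned medium now: grow them to confluence in IMDM with 10% serum, culture another week, filter at 0.22 µm and refrigerate. The day before recording, lift your transfected cells with Versene, wash and resuspend in that medium, and pass them through 10 µm nylon mesh, barely pipetting. Plate sparsely in conditioned medium across several dishes, using each within about 30 minutes in bath. Support is only qualitative, so check sealing in a pilot.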